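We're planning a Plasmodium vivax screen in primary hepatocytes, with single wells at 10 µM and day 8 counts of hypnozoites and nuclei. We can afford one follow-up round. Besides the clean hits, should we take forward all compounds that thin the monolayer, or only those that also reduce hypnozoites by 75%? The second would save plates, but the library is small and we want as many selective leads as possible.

Take them all, because your cheaper rule trusts a signal from cells that the treatment has damaged. When a treatment impairs the machinery that reports its effect, a strong response can register as a weak one. Bacterial promoter assays suffer this way, since oxidants can induce a gene while probably crippling the enzyme used to measure it.

Your reporting machinery is parasite clearance, which seems to need healthy hepatocytes. Damaged hypnozoites often remain countable at toxic doses, so inhibition rises and then falls with concentration. Demanding 75% inhibition in those wells would remove exactly the compounds whose activity is hidden.

Follow up everything with roughly 20% nuclei loss or more, even where hypnozoite counts match vehicle, because a compound that looks inactive at 10 µM may be selective lower down. To save plates, use just tenfold and hundredfold dilutions, counting nuclei again. Most will be nonselective, and the yield is unknown. Call a compound a lead only if it reproducibly lowers parasite counts at a dose that leaves the nuclei intact.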